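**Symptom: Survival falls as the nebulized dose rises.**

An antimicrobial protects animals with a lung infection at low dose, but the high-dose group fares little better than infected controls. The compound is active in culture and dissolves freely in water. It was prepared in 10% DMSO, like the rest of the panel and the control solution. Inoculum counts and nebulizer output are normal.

**Possible cause:** DMSO may be interacting with dose. With soluble silver compounds in infected mice, it can remove most or all of the high-dose benefit. Using it in every group does not cancel that effect, and a drug-free control measures only the solvent acting alone. The evidence is narrow and the mechanism unproven, so test this explanation for your drug.

**Fix:** Move every water-soluble compound into sterile water at all doses. Reserve DMSO for those that need it, at the lowest shared percentage that holds their top doses in solution. Include a concurrent infected sham for each vehicle.

**Confirmation:** In the same run, also give the affected compound in the original DMSO vehicle at both doses. Keep the high-dose bridge if you can afford only one. Subtract the matching sham's survival from each arm, then subtract the water benefit from the DMSO benefit and attach a confidence interval. A clearly negative value implicates the formulation. Similar shams do not clear the solvent.

**If the decline recurs in DMSO:** Check airway cell cytotoxicity and consider a DMSO-free formulation before abandoning the compound.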